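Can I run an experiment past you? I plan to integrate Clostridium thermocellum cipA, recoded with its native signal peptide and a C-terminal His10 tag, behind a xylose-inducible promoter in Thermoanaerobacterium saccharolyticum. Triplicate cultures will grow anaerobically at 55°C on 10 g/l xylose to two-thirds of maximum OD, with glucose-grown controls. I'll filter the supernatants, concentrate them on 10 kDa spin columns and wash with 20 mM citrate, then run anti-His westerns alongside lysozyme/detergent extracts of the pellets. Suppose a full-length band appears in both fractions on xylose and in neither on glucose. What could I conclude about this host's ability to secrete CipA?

Let's follow CipA from the cell to the blot. The glucose control ties the band to induction, and a full-length band carrying a C-terminal tag tells us that the host can translate this long, repetitive protein to the end.

Could it reach the medium through lysis? Concentration would enrich leaked protein too, and the glucose cultures cannot test that. But we are harvesting growing cells, where lysis is probably a few percent at most, we filter before concentrating, and lysozyme and detergent touch only the pellet. For leakage to explain the band, the supernatant would have to hold only a sliver of the total CipA. That would also require export to fail almost completely, although we have a signal peptide from a related Gram-positive thermophile and only one membrane to cross. Secretion is much the likelier source. We should just record how much culture each lane represents, since a trace seen only with heavily disproportionate loading would be weak evidence.

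Now let's consider the surfaces. CipA has a cellulose-binding module, and many spin concentrators use regenerated cellulose, so we could lose a substantial share there. Polyethersulfone filters and concentrators avoid that specific binding. The citrate wash can remove calcium from the dockerin, but that will not affect a denaturing anti-His blot. Any such handling losses would weaken the supernatant band, and we are supposing that we see it anyway.

So we could reasonably conclude that T. saccharolyticum makes full-length CipA on xylose and can secrete at least some of it with the native signal peptide. The pellet band fits protein that is awaiting export or retained in the wall, both of which our extraction would recover. We would not yet know the secretion efficiency or whether the protein is functional. To quantify export, we would load equal culture equivalents and measure a cytoplasmic marker to subtract the leakage.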